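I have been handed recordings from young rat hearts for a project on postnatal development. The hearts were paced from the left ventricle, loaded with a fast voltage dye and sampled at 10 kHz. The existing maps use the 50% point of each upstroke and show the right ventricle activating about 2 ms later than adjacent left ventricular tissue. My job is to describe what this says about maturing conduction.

I should look at the upstrokes and retime them by their steepest rise before writing anything about maturation. In mice paced this way, the thin right wall often gives a quick rise followed by a slow one, probably from the septum showing through. That lifts the 50% level and delays its crossing by around 2 ms, which is my entire effect. Young rats have thin walls too, though I cannot assume the same size of error, and even the mouse evidence is slender.

I will label the barely filtered traces by shape and see whether the two-phase ones occupy the late region. Then I will take the Savitzky–Golay derivative everywhere, shorten the window as far as a stable peak allows, and make sure that peak sits on the first rise.

If the lag shrinks, it depends on my definition of activation. If a millisecond survives, I still cannot call it developmental, since retiming in mice only about halves the error. I will report both versions and request unipolar electrograms, timed at their steepest downstroke.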